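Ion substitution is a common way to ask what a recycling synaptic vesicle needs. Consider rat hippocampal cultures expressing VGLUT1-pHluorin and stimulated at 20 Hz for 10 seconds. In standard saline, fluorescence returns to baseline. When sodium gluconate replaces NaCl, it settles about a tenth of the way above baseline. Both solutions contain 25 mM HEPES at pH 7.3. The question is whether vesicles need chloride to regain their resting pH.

A vesicle traps bath buffer during endocytosis. With normal chloride, this hardly affects its final pH. With chloride replaced, proton delivery appears to be limited, and buffering sets the endpoint. Equal HEPES is therefore an insufficient control: a gluconate plateau can vanish with less HEPES or with methanesulfonate, which does not buffer.

Compare chloride, gluconate and methanesulfonate, each in 5 and 25 mM HEPES, switching shortly before recording. Analyse GABAergic boutons separately, using a luminal VGAT antibody. Scale each trace from zero at baseline to one at the end of stimulation, and fit an exponential with a free plateau.

To separate acidification from endocytosis, apply MES saline at pH 5.25 immediately after stimulation and fit the decay of protected fluorescence, imaged at about 5 Hz. An unstimulated quench gives background and exchange speed.

If the plateau disappears but slowing persists, conclude that chloride speeds acidification and that the endpoint depends on buffering. If it survives every low-chloride condition, examine retrieval, free calcium and a true chloride requirement. The evidence is limited and the mechanism inferred, so let these controls decide.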